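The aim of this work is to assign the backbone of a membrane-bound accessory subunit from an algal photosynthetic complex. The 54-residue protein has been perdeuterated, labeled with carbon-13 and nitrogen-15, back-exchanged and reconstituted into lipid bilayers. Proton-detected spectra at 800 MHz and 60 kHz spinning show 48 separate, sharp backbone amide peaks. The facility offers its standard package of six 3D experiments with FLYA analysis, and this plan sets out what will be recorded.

The chain has only 54 residues, and nearly every amide gives its own peak. Carbon shifts can therefore be grouped reliably by amide, with few candidate neighbors for each group. An additional 4D or nitrogen-linking pair deserves advance booking near 280 residues, where overlap can leave most of a protein unassigned. That crowding is absent here, so we will use the standard package.

We will collect (H)CANH, set acquisition times from short trials, and continue with (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Neighbors will be joined by matching CA, CO and CB shifts.

FLYA will match peaks within 0.07 ppm for protons and 0.4 ppm for other nuclei, over ten runs of 15,000 iterations with a population of 50. Shifts shared by at least eight runs will be retained. A residue will count when it and an adjacent residue each have two or more assigned backbone atoms. We will confirm all stretches in the spectra and fill remaining gaps by hand where signals exist.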